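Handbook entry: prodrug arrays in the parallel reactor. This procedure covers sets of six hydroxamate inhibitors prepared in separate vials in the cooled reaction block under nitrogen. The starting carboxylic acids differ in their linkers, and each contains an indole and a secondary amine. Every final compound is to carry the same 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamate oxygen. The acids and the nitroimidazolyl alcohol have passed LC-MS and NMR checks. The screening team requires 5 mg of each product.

Make each hydroxamic acid in its own vial, then alkylate it with a shared batch of chloride. A common stock of O-substituted hydroxylamine looks more economical, but the one bearing this nitroimidazole is unstable and would jeopardize the whole array. How fast and why it decomposes are unknown, so a cooled block is no assurance.

1. Protect the amine and indole nitrogens with Boc. Once these competing sites are blocked, O-alkylation proceeds in good yield.
2. Activate each acid with carbonyldiimidazole (1.5 equivalents) in dry THF for one hour at room temperature. Add hydroxylamine hydrochloride (2 equivalents) and stir for 18 hours. Isolate and dry the products, since water consumes hydride. Allow for yields of 50–65%.
3. Convert the nitroimidazolyl alcohol to its chloride. Keep it in the hood, because it is a potent alkylating agent.
4. Pilot each scaffold. Hold the hydroxamic acid with sodium hydride (1.0–1.1 equivalents) in dry DMF at −5 °C for 20 minutes to form the anion. Vent the hydrogen, keep quantities small and disable the heater, as this combination can undergo thermal runaway.
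5. Add the chloride (1.0–1.1 equivalents), let the block reach room temperature, and stir for 18 hours. Anticipate 70–85%.
6. Examine each vial by LC-MS. A gain of 139 Da means one alkyl group, whereas 278 Da means two and calls for less base and chloride.
7. Confirm an oxygen-bound methylene by carbon NMR and loss of the ferric chloride color, because N- and O-alkyl isomers weigh the same.
8. Deprotect with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature. Reversed-phase HPLC should return 50–60%.
9. Check each product for free inhibitor by HPLC, since traces reduce apparent hypoxia selectivity.

Budget for 20–30% overall from each protected acid. These estimates rest on narrow experience, and sodium hydride may not be the best base, so let the pilots set your scale.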